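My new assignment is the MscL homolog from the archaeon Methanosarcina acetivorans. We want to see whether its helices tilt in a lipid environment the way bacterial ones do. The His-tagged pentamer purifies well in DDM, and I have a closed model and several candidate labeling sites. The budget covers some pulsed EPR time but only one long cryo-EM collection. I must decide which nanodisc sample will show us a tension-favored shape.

The lipid is my biggest decision. A thin bilayer ought to suit a flattened channel, but that expectation comes from liposomes. In discs, E. coli MscL is closed with DMPC or DOPC and tends to expand with DSPC. Perhaps too few DSPC molecules enter the fixed scaffold and they pull outward on the protein. Neither that explanation nor its application to my homolog is established, so I need a screen.

1. I will prepare DSPC discs and a DOPC control with untagged MSP1D1, checking on my model that several lipid rings fit. A bigger scaffold could assemble less reliably.
2. I will dissolve each lipid in buffer containing 20 mM cholate and 0.05% DDM, then mix protein, scaffold and lipid in molar proportions of 1:1:80.
3. I will allow 40 minutes at room temperature, extract detergent on beads overnight at 4 °C, and capture loaded discs on nickel. This stays far below DSPC's transition near 55 °C. Heat or extra lipid might improve recovery at the expense of expansion.
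4. I will spin-label a moving helix at sites that preserve function and record DEER, reducing pump efficiency to limit multispin artifacts. A pentamer gives two distances per state, so two peaks alone won't mean two conformations.
5. I will scale each measured distribution P and the simulated closed distribution Q to sum to one. Then I will calculate overlap, Σ√(PQ), and earth mover's distance, Σ|F_P − F_Q|Δr, where F is cumulative and Δr is bin width. DSPC earns the microscope session only if it repeatedly gives less overlap and more distance than the control.
6. I will collect plenty of movies and begin classification without symmetry, seeking flatter profiles and wider pores. Side chains will probably be unresolved.
7. I will look for increased hydrogen-deuterium exchange at the pore entrance. If everything agrees, I can report an expanded, possibly subconducting state.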